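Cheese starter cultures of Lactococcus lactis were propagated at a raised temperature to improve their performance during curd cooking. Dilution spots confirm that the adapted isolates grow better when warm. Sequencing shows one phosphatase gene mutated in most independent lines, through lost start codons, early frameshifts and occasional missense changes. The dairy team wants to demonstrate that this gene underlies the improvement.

Every isolate retains nearly all the gene's DNA, so some function might persist. Selection recovers whatever grows, including alleles that only look dead. If reduced activity helps but absence harms, it can yield this very spectrum. The spectrum therefore cannot predict a deletion's phenotype, and agreement on other stresses or reporters cannot either.

It follows that you must recreate exact alleles, both missense and apparently null, at the ancestral locus. Spot them beside ancestor and evolved isolates at the selecting and normal temperatures. Matching the isolate establishes sufficiency, even if a comparator deletion is heat sensitive.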